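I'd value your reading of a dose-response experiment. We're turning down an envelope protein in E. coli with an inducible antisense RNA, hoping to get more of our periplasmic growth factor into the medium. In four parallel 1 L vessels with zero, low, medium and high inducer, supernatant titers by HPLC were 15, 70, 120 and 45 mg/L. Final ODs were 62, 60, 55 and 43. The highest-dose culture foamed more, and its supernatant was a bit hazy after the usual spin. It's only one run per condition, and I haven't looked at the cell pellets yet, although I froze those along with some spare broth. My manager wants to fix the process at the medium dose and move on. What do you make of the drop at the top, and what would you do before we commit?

The top dose may weaken the envelope too much, so cells lyse and make less product. Lower OD, foam and haze all fit. Biomass alone doesn't explain it, since titer per OD fell from about 2.2 to 1.0. Lysis itself should release product, so synthesis may have fallen, or product was lost to proteases, debris or foam. But the haze could also be outer membrane vesicles, which may enclose product and hide it from HPLC, especially if you acidify and clarify samples. Good spike recovery wouldn't exclude that.

Start with your freezer samples. Heat matched volumes of whole broth, unfiltered supernatant and pellet from all four vessels in SDS sample buffer, which opens vesicles, and blot beside purified standards. If the supernatant holds much more than HPLC indicates, use gel titers until the methods agree, and check how much you can purify. Low total product suggests reduced synthesis or degradation, while a strong pellet signal suggests retention or aggregation, with precursor indicating stalled export. Incubate purified growth factor in high-dose supernatant to test for proteolysis. Compare DNA or a cytoplasmic marker such as GroEL, using supernatants clarified before freezing throughout, because thawing whole broth lyses cells.

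Medium is a sensible provisional choice, but one run can't show how near it is to a cliff. I'd run four more vessels, two at medium and one each about 30% below and above, following titer by gel and HPLC and lysis over time, and checking product activity and mass.

If the drop is real, medium repeats and its neighbors hold up, commit. If lysis is already appreciable, lower the dose, induce the antisense later or harvest earlier. Your manager gets a defensible operating range for one more round.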